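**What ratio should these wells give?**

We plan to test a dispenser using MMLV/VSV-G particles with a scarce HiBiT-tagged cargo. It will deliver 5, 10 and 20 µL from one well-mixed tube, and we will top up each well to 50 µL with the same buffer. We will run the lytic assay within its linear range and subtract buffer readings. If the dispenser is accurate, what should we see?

**Best answer**

Your blank lacks the carrier as well as the label. Whenever that is so, anything the carrier contributes gets booked to the label. Untagged particles of this kind do produce light in the lytic assay, so with a scarce cargo, much of your signal might have nothing to do with HiBiT.

That causes trouble only when the answer depends on where the light comes from. Yours doesn't, because every well is filled from one tube. Doubling the volume doubles both the tag and the particles, and their sum doubles whatever their shares may be.

Expect 1:2:4. Subtract buffer, plot signal against programmed volume, and judge the dispenser by the straightness of the line and the scatter among replicates. You need no further control for this question.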